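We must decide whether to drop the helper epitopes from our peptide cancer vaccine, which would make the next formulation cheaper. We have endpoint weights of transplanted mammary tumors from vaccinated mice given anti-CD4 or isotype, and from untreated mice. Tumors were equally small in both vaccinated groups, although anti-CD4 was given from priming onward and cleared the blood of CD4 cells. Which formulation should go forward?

Start from what sets tumor weight. In vaccinated mice, the antibody changes log burden by roughly L − K, where L is lost immunity and K is direct tumor killing. Equal weights imply only that L ≈ K. Dropping the epitopes assumes both are zero, yet lineage cannot guarantee that a tumor lacks CD4.

Therefore, stain cultured and freshly excised tumor cells with the depleting clone. If they are negative, K drops out. If positive, repeat with a validated CD4-knockout tumor, since killing changes the burden immunity faces and cannot reliably be subtracted. Keep the epitopes meanwhile.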